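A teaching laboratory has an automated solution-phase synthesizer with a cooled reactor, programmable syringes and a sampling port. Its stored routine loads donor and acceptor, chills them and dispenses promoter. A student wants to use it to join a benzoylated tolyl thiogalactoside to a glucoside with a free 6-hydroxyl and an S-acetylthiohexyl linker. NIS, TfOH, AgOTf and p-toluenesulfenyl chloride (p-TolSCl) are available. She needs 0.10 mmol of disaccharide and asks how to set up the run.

**1. Should she run the stored routine?**

No. It exposes the linker's thioester to a promoter chosen for its appetite for sulfur. Although the thioester is far from the reacting hydroxyl, it is probably attacked too, and dispensing either NIS/TfOH or p-TolSCl/AgOTf into the mixed sugars can leave almost no product. She should program a preactivation, in which the donor uses up the promoter before the acceptor enters. This can bring the yield to roughly 70%.

**2. What should the new program do?**

With equivalents based on donor, it should run these steps:

1. Stir only the donor, at 0.1 M in dry dichloromethane, over activated 4 Å sieves for 30 minutes, then chill to −78 °C.
2. Dispense 3 equivalents of AgOTf in 1:1 ether/dichloromethane into the liquid and mix for five minutes.
3. Dispense exactly 1.0 equivalent of p-TolSCl. The syringe needs calibrating, because any surplus could attack the linker.
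4. Pause for TLC. The color should vanish in seconds and the donor within about ten minutes. Otherwise, she must check the reagents before continuing.
5. Deliver 0.9 equivalent of acceptor in dichloromethane through a clean line, slowly down the cold wall.
6. Ramp to −20 °C over an hour. Once the acceptor is consumed, add diisopropylethylamine and discharge for filtration through Celite.

**3. How much should she load, and how will she know it worked?**

Acceptor needed equals target moles divided by fractional yield. A cautious 50% calls for 0.20 mmol of acceptor and 0.22 mmol of donor. The evidence covers few substrates, so she should first run a small pilot and recalculate from its isolated yield. Success means the correct mass and S-acetyl NMR signals near 2.3 ppm (proton) and 195 ppm (carbon), since acceptor can disappear without coupling. If the activated donor cannot survive the pause, she could use an imidate or introduce the sulfur afterward.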